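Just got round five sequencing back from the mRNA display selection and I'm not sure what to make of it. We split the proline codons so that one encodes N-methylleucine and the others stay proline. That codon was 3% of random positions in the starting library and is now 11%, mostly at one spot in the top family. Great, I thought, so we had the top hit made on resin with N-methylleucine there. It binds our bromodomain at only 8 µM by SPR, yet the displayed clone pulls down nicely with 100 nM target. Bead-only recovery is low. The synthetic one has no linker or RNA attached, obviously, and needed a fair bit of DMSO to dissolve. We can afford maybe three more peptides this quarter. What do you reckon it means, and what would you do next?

My best bet is that the clone you selected has proline at that spot, so you may have synthesised a different peptide. Native proline tRNAs overlap in their codon reading, and one reads all four codons, so they can outcompete a slowly incorporated N-methylleucine. The enrichment shows that the codon is useful, but not which residue it delivered.

Next likeliest is poor solubility, since aggregation lowers the free concentration and makes binding look weak. Third, the binder may need something missing from the synthetic version, such as the N-terminal formyl group, spacer residues or any cyclisation. It could also really be weak, with rebinding on densely coated beads flattering the pull-down.

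Before ordering anything, translate the hit without the linker in your selection mix and run MALDI or LC-MS. The proline version will be 30 Da lighter. Because a minor product could be doing the binding, also compare pull-downs of the original clone, the same clone without N-methylleucine tRNA, and one recoded to an ordinary proline codon. If the last two bind as well or better, proline is your answer. If both lose binding despite making full-length fusions, N-methylleucine matters.

Meanwhile, spin your SPR sample hard, measure the concentration left in solution, and rerun it with 0.05% Tween 20 and matched DMSO. Include a known ligand, because DMSO itself competes for bromodomain pockets, and stay at or below 0.5% if you can.

If the tests point to proline, make that peptide first. Otherwise, make the N-methylleucine version with the displayed termini and a short solubilising tail. Save the other two for a negative control and the best hit from another family. If binding is still weak, reselect with less target on the beads and longer washes. Should misreading be confirmed, first move N-methylleucine to a codon box you can empty completely. If you need the split, try transcripts for all the proline tRNAs with hyperaccurate S12 ribosomes, since any left native may invade a weaker transcript's codon. Proline may still not split cleanly, so recheck the mass before reselecting.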